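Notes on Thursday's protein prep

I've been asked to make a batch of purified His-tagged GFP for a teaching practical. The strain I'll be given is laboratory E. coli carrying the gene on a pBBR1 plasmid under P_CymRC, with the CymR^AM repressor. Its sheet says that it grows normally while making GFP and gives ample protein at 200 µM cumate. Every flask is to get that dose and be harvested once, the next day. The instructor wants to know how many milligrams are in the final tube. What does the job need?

The protein in a harvested pellet comes from two periods: whatever the cells make before cumate goes in, and the much larger amount they make afterward. The purification pools both, and a GFP molecule is equally useful whenever it was made.

I know that this evolved repressor, with its S110G and A171V substitutions, allows extra expression without inducer and responds strongly at low doses. That matters when someone needs a quiet uninduced culture or a ladder of intermediate levels, and for those jobs I would restore serine 110 and alanine 171. Here every flask gets one high dose, the protein doesn't trouble the cells, and the only number wanted is the final mass. Early GFP just joins the harvest. I'll use the strain as supplied.

First, I'll streak it on selective agar and grow an overnight starter from one colony in LB with the plasmid's antibiotic.

Second, I'll dilute the starter 1:100 into fresh selective LB and shake it at 37°C, leaving plenty of headspace in the flasks.

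Third, at an OD600 of about 0.5, I'll add cumate from a 200 mM stock in ethanol. One milliliter per liter of culture gives 200 µM.

Fourth, I'll pellet the cells the next day, resuspend them in cold binding buffer, lyse them and spin out the debris.

Fifth, I'll load the cleared lysate onto nickel resin, wash with a low concentration of imidazole and elute with a high one. I'll pool the green fractions and exchange them into storage buffer.

Last, I'll measure absorbance at 280 nm against that buffer and convert it to concentration with the construct's extinction coefficient and molecular mass. Milligrams per milliliter multiplied by the pooled volume gives the yield. I'll write that figure on the tube and hand it to the instructor.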